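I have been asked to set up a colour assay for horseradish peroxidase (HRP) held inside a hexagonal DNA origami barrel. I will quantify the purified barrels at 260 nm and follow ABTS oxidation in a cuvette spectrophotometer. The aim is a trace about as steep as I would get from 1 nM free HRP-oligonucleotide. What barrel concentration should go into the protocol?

I can't just write 1 nM. Absorbance counts barrels, and loaded origami can be far slower or far faster than equimolar free enzyme. Labs get different results, so I need my own number.

I'll run a barrel dilution series against the free conjugate in identical buffer and ABTS, subtract blanks, and keep the initial slopes that scale with concentration. Rate per mole of barrels divided by rate per mole of conjugate gives r. Should r be 0.25, I need 4 nM, whereas 5 would mean 0.2 nM. The protocol will specify 1 nM divided by my measured r.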